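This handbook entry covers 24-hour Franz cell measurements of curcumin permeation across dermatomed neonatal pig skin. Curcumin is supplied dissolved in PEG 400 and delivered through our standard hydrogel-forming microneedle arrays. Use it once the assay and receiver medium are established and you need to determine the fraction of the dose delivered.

1. Insert the array inside a 0.5 mm spacer ring, which leaves room for swelling.
2. Cover both with a rigid open grid and clamp it between the chambers. Do not substitute a weighted basket, because needles can lift beneath it, miss the skin water that swells them, and deliver nothing.
3. Add about 1 mL of formulation last, so that it reaches an array already secured, and seal the donor.
4. Confirm afterwards that the needles are swollen and embedded. The spacer size has had little testing and may need adjusting for your arrays.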